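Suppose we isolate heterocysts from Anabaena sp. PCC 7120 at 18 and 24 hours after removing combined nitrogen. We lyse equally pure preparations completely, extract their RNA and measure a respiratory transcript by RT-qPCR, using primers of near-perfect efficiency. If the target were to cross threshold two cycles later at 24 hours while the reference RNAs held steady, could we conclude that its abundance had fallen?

Dismissing this fall as an envelope artifact would discard a real change. That suspicion belongs to FISH on intact, ethanol-permeabilized heterocysts, where cox2 signal disappears at 24 hours and returns at 48. Here, complete lysis releases the RNA before detection.

Each cycle doubles the product, so starting template is proportional to 2^(−Ct). Dividing by the reference gives 2^(−ΔCt), where ΔCt is target Ct minus reference Ct. Dividing the later sample by the earlier gives 2^(−ΔΔCt). With ΔΔCt equal to two, we would report that relative abundance had fallen to one quarter.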